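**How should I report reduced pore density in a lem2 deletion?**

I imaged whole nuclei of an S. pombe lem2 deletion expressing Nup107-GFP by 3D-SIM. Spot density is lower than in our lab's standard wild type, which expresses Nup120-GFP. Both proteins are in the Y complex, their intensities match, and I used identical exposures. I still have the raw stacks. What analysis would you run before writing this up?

**Best answer**

Your mutant carries tagged Nup107, while your control carries tagged Nup120. Different nucleoporins yield reproducibly different counts, even with matching brightness and subcomplex, so you cannot yet attribute the drop to the deletion. The first two steps matter most.

1. Make a Nup107-GFP wild type. Establish its baseline over independent replicates, with the Nup120-GFP strain alongside to measure the offset. A lower count alone would not mean either tag is faulty.

2. Image the mutant with the Nup107-GFP control in every experiment, comparing the same cell cycle stage.

3. Record the brightest voxel, mask a spheroid around it, and repeat. Begin with a mask 320 nm wide and 625 nm deep, stopping at 25% of that nucleus's maximum. Inspect the detections, then lock the settings.

4. Fit a convex hull, dropping up to 10% of spots if that raises the fraction on the hull. Divide count by hull area, because bigger nuclei hold more pores. Watch for lobed nuclei, which hulls describe poorly.

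5. Divide each density by the same experiment's Nup107-GFP control mean, and report these ratios across replicates. Any confirmation with Nup120 should also compare ratios.

6. For absolute numbers, analyze simulated nuclei with known counts and your blur and noise, then divide by the fraction recovered. Expect merging to hide roughly 10–30% of randomly placed pores at 4–7 per square micrometer, and more with crowding or clustering. Name the marker, since its offset survives this correction.

7. Divide background-subtracted total nuclear fluorescence from unreconstructed images by surface area. If this holds steady while spots decline, pores may be clustering. To see whether both markers detect the same pores, label them in different colors in one strain and match spots within 250 nm.

Marker dependence rests on few replicates in one species and pipeline, so only step 1 will tell you its size for your pair.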